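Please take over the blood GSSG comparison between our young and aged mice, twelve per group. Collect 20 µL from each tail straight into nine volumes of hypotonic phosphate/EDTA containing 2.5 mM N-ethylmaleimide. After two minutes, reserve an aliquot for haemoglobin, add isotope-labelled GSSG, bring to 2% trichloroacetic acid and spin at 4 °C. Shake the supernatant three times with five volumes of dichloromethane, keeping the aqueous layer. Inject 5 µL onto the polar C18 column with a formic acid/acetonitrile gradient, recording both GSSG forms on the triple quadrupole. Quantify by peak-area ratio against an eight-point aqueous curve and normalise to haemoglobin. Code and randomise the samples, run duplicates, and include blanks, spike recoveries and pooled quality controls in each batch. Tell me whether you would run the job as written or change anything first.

The main threat to a blood GSSG measurement is oxidation of the much larger GSH pool, especially when acid denatures oxyhaemoglobin. Here the blood goes straight into N-ethylmaleimide, so thiols are blocked before acid is added. Roughly, the buffer supplies 450 nmol of reagent against 20 to 30 nmol of GSH and perhaps 100 to 200 nmol of accessible protein thiols. That is an adequate excess, and near neutral pH the reaction with GSH takes seconds, making two minutes sufficient.

Lysis could also allow glutathione reductase to consume GSSG before the internal standard arrives. However, N-ethylmaleimide inactivates the reduced enzyme, and tenfold dilution slows it further. EDTA restrains both metal-catalysed oxidation and clotting. The haemoglobin aliquot is taken before precipitation, and alkylating its cysteines should not disturb an ordinary haem-based assay. Normalising to haemoglobin also allows for lower red cell content in aged mice.

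Trichloroacetic acid could suppress ionisation or shift retention, and some will remain after extraction. The labelled GSSG is added before precipitation and elutes with the analyte, so it should correct for suppression, losses to the pellet and volume changes alike. This also justifies the aqueous curve, with spike recoveries checking the assumption. Dichloromethane removes surplus N-ethylmaleimide while leaving the highly polar GSSG in the upper aqueous layer. Removing the reagent should not reopen the oxidation problem, because GSH is already covalently blocked and the extract is acidic and deproteinised.

Sensitivity also appears adequate. Blood GSSG in the low micromolar range would give roughly half a picomole or more per injection, within the normal reach of a triple quadrupole. The abundant GSH adduct has a different mass and should separate from GSSG on this column.

None of these risks survives comparison with the stated steps, and the order of blocking, standard addition and acidification is correct. With fairly high confidence that handling will not create or conceal an age difference, the job should be run as written.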